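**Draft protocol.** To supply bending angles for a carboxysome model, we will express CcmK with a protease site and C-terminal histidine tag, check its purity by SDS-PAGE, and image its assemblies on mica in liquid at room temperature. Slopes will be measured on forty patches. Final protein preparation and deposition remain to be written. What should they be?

**Comments.** The angles will come from hinged objects attached to a hard plane. Where attachment is stronger than the hinges, the plane can set the angle. Hexamers bound directly to mica are probably in that position, so the model could inherit angles falsely close to zero.

Cleaving the tag can abolish binding, and restoring it with magnesium and more protein can yield flat sheets. Attach them through the flexible tag instead:

1. Leave the tag, linker and protease site intact.
2. Dilute into phosphate at pH 6.5, without divalent cations, so that the histidines gain charge.
3. Apply 50–100 ng and wait up to an hour for isolated islands.
4. If none appear, lower the pH by half a unit.
5. Section each patch and calculate its slope as arctan(rim rise / horizontal distance), reporting it as a value for tethered protein on mica.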